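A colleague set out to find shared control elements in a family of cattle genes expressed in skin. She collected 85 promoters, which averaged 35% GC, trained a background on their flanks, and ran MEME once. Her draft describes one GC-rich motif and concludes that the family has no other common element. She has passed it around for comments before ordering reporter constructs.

Repeat the search with a background from all cattle promoters, and keep the candidates from both runs. Flanks this rich in A and T make similarly biased binding sites seem unremarkable, so her run could have overlooked a real element. The broader model may also raise false leads. She should therefore check each candidate for excess over dinucleotide-preserving shuffles, concentration near the start site, and greater conservation than other promoter bases, correcting for the number tested. Until then, the claim of only one common element is premature.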